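Five minutes in detergent strips lamin, the nuclear lining, from worm cells entering meiosis. Mutants missing two lamin phosphorylation sites strip normally, although their lamin largely fails to move into the nuclear interior. Possibly the remaining phosphorylation suffices for extraction. Any test satisfied by part of an activity can overlook loss of the rest.

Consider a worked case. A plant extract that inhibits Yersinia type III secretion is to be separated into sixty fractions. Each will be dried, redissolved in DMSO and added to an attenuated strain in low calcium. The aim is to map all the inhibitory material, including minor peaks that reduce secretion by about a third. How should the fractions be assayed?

Mapping minor peaks means detecting partial losses, which an easily satisfied readout conceals. The convenient choice, a yop promoter reporter, resembles the detergent test: residual secretion, like residual phosphorylation, may be enough for a normal result. Minor peaks would be thrown away as empty.

The reporter depends on feedback that seems to require roughly 70% inhibition. Reductions of 30–50% can give no change for even a lenient cutoff to catch. Therefore measure secreted YopM–β-lactamase for all sixty fractions. Mix equal volumes of culture supernatant and 500 µg/ml nitrocefin, and read at 490 nm after 30 minutes, against vehicle and secretion-null controls. Exclude toxicity and enzyme inhibition, then confirm each peak on gels of secreted proteins.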